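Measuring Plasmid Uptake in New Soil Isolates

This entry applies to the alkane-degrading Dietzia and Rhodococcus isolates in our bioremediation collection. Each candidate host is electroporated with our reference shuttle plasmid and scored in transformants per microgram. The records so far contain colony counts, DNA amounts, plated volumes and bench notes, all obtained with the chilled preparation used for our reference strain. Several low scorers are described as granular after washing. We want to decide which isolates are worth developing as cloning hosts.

A transformant count reflects the state of the suspension as well as the strain's ability to accept a plasmid. Cold washes can make some actinomycetes clump, which probably restricts DNA access and makes the pulse uneven. Ranking isolates under one borrowed protocol can therefore eliminate useful hosts. Reassess granular, low-scoring isolates as follows.

1. Divide one unchilled culture into equal portions and pellet them. A shared culture removes differences in growth stage.
2. Wash one portion at room temperature and one ice-cold, giving each three water washes and one 10% glycerol wash. This is the key comparison, so keep volumes, spin speeds and times alike.
3. Record persistent clumps at each resuspension, then examine wet mounts. Small aggregates can escape the naked eye.
4. Bring both portions to the same density in 10% glycerol and ice them for the same brief period. Otherwise, cell number or temperature during the pulse could explain a difference.
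5. Pulse promptly with equal DNA and identical settings, then recover and plate alike. Adjusting the pulse now would obscure the effect of washing.
6. Include no-DNA controls, which should be blank, and confirm transformants by PCR. Retest resistant colonies that score negative, because colony PCR sometimes fails.
7. Divide each count by the product of micrograms of DNA and fraction plated. This puts all preparations on one scale.
8. Treat viable counts as rough guides only, since an aggregate of many living cells produces a single colony.
9. Repeat from independent cultures, because competence varies between batches.

Score each isolate using the washes that reproducibly give it better dispersion and yield, and record that temperature. The benefit of room-temperature washing is known only from limited work on one Nocardia strain, with clumping as the suspected explanation, so it needs this check in our collection. Isolates that remain dispersed and transform well in the cold should keep their existing procedure.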